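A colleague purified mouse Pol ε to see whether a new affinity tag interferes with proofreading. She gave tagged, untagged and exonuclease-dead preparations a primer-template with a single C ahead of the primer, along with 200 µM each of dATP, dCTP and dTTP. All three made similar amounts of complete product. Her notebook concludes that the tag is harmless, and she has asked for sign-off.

I would hold off, because a test that cannot distinguish the dead enzyme from the untagged one cannot clear the tag. The template C is my first suspect. Human Pol ε goes through that base about equally well with or without its exonuclease, chiefly by misinserting A. Findings differ among laboratories, and the mouse protein need not follow suit, so she should check directly.

She should make three more templates, carrying a unique A, G or T, and drop dTTP, dCTP or dATP respectively. The remaining nucleotides should stay at 200 µM, with enzymes balanced for synthesis activity and DNA in several-hundredfold excess. Merely changing the neighbours of C or reducing dNTPs is unlikely to rescue the comparison.

From samples taken at one, two, three and four minutes at 37 °C, she can calculate 100 × full-length / (full-length + stalled) and average the values if they are stable. She should judge the tag only where the dead control clearly exceeds the untagged enzyme. Trimming of a mismatched primer without dNTPs would independently confirm exonuclease activity.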